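"No lectin signal, so every chain is converted" is the tempting mistake in today's reading. The lectin recognizes the sugar GalNAc until engineered plants add fucose beside it. But chains without GalNAc are equally invisible, and get counted as product.

I also read about polymer tests that call all vanished dissolved carbon biodegradation. Oxygen uptake can tell a much smaller story, probably because fragments settle onto sludge and glass. Either way, an unrelated route to the same readout swells the estimate.

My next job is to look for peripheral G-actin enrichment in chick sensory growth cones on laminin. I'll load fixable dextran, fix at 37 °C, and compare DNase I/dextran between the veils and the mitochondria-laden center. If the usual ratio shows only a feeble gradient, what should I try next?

I should ask what other routes lead to my readout, since brighter images would preserve their contribution. DNase I bound to filament pointed ends or mitochondria counts as monomer, just as incomplete chains count as product and stuck carbon as food. In Aplysia cones, such staining seems strongest centrally and probably shrinks the apparent gradient. That is only a suspicion for chick, but I could abandon a real effect.

Those fields can switch to more specific readouts, whereas I'll remove my target and see what remains. I'll extract living sister cultures for four minutes in 1% Triton, in stabilizing buffer with phalloidin and taxol at chick osmolarity, then wash, fix and stain as usual. For each region, I'll divide residual DNase I intensity by the fixed-first intensity. A higher fraction centrally would suggest that the plain ratio understates enrichment.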